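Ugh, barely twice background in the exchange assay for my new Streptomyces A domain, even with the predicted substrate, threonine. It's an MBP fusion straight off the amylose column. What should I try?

My best bet is a missing MbtH-like protein, which many Streptomyces A domains need for activity. Look for a gene encoding about 70 residues in the cluster, or elsewhere in the genome, and coexpress it with your fusion. That usually works better than adding it afterwards, although mixing in a two- to fivefold excess of purified partner is a quick test.

Next, MBP can keep misfolded protein soluble, so run gel filtration. If most elutes in the void, assay only the included peak and express again at 16 °C overnight with 0.1 mM IPTG. If it stays aggregated, check that your boundaries include the whole C-terminal subdomain with its catalytic lysine, or make the A-T didomain. Cleaving off MBP is also worth a try.

The prediction could be wrong, too. Screen all twenty amino acids in small pools, plus allo-threonine and any unusual substrates the cluster suggests.

Meanwhile, try 1 to 5 µM enzyme, 5 mM amino acid, 2 mM ATP, 10 mM MgCl2 and 1 mM pyrophosphate at pH 7.5 for 30 minutes, alongside a known active A domain. Include both no-enzyme and no-amino-acid blanks. If the first is high, wash the charcoal more thoroughly. If only the second is high, suspect carried-over amino acids or E. coli synthetases, and purify further before trusting that twofold signal.

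If well-behaved protein stays near background even with its partner, rescreen the panel by hydroxylamine trapping before redesigning the construct. Exchange needs adenylation to run backwards, so it can miss a working domain, whereas trapping needs only the forward reaction. Incubate 10 µM enzyme with 150 mM hydroxylamine, 5 mM amino acid, 10 mM ATP and 15 mM MgCl2 in 75 mM Tris pH 8 for 16 hours at 30 °C. Add acidic ferric chloride, spin and read at 540 nm against the same blanks.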